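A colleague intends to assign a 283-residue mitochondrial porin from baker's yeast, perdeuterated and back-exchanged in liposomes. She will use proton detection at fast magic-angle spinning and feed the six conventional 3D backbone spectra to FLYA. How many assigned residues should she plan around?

Each spectrum correlates an amide with its own or the preceding residue's carbon, and matching these builds stretches. The yield is chain length times the fraction confidently placed. In barrels this large, that fraction can be just a quarter despite excellent resolution, giving 283/4 ≈ 70. Adding one linking pair can double it, giving about 140, while further spectra add much less. That is reason to take the precaution with her porin. She should schedule the six plus either 4D (H)COCANH and (H)(CO)CACONH, or 3D (H)N(CO)(CA)NH and (H)N(CA)(CO)NH.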